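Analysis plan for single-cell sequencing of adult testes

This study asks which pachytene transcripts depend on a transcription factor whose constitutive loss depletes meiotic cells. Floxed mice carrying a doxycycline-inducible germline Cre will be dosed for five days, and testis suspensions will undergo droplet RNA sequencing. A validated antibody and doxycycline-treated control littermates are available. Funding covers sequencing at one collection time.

A comparison made weeks after induction could wrongly conclude that the factor regulates little. Spermatocytes can lose protein within days without dividing. If they then die unreplaced, the pachytene cluster will consist largely of cells that escaped deletion.

Histology will therefore determine the sequencing date. Both genotypes will be examined every second day from the end of dosing through day 8. In staged sections stained for SYCP3, H1t and the factor, we will count pachytene cells per tubule and score negative fractions in pachytene and zygotene. TUNEL will locate cell death. Cluster proportions will not substitute for counts.

Usable yield is defined as the pachytene count multiplied by its negative fraction. We will sequence on the earliest day with mostly negative pachytene cells and near-control counts. A joint decline in both measures, with zygotene remaining negative, will be read as probable selection.

Timing for this driver is untested, so sampling will continue if counts persist and depletion deepens. One testis from every sequenced mouse will be fixed to verify protein loss.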